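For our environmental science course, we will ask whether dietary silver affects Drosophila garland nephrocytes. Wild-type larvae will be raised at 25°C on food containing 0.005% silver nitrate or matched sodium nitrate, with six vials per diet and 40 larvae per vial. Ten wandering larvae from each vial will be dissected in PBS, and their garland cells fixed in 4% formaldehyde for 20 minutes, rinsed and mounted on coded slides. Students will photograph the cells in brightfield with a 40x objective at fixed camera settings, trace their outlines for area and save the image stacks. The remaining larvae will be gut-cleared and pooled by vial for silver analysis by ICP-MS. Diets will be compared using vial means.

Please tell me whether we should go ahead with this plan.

The main biological question is whether this dose delivers enough silver to reach the cells without making the larvae generally ill. Chloride and protein in the food will bind some of it, so the available dose will be below the nominal one. However, garland cells concentrate material from the hemolymph throughout larval feeding, and 0.005% is a reasonable level at which to expect uptake with good survival. ICP-MS on gut-cleared larvae will help distinguish a lack of response from a lack of exposure, although it measures the whole animal's burden.

Competition for food should be slight with 40 larvae in a standard vial, and that number leaves room for some losses after ten are taken for dissection. Pools of up to 30 should be adequate for so sensitive an assay. Silver could slow growth, but selecting wandering larvae matches the groups by stage. A difference in cell area might still partly reflect body size, which limits claims about mechanism while leaving the comparison of diets valid. Sodium nitrate accounts for the anion, and vial means give the correct unit of replication.

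I would expect the exposed cells to contain brown deposits, which could let students guess the diet despite the coding. The risk of biased tracing seems modest, since these cells are large and rounded, with edges that should be visible in either group, and the saved stacks allow doubtful outlines to be revisited. Fixed camera settings also preserve any darkening as a useful observation. Chloride in the PBS is unlikely to create misleading deposits, because the silver is already sequestered inside the cells and no silver solution is applied during preparation. Any shrinkage from fixation should be similar between diets.

None of these concerns justifies extra work for the class. Go ahead with the plan as written.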